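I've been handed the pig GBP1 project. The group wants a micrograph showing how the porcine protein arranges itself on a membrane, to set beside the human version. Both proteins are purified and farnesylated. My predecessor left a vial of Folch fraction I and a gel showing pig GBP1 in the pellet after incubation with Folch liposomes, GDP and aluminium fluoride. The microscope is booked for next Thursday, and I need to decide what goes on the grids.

My biggest decision is the lipid. Activated human GBP1 can hide its farnesyl groups in a bilayer or within its own polymers, and with Folch it mostly makes free discs and stacks. Those pellet without membranes, so the inherited gel doesn't establish binding.

I'm tempted to add charge, but 10% phosphatidylserine or PI(4,5)P2 doesn't rescue the human protein. Brain polar lipid extract supports binding, as does Folch with 25% cholesterol, for reasons still unsettled. The evidence is thin and other labs' results vary. Nor can I assume that pig behaves like human, so I'll test both.

1. I'll extrude polar extract, Folch, and Folch with cholesterol to 100 nm. Human GBP1 on polar extract will be my positive control, and each protein also gets a tube without lipid.

2. I'll combine 10 µM protein with 0.5 mg/ml liposomes in buffer containing magnesium. Activation takes 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, with 10–15 minutes on the bench. GTP won't do, since the assemblies it supports are transient.

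3. For FRET, I need Alexa Fluor 488 near each protein's C-terminus and 0.5% rhodamine-PE in the vesicles. I'll excite at 495 nm, remove the directly excited rhodamine contribution, and compare I590/(I590 + I520) before and after activation. A clear increase means binding. A flat ratio despite a pellet points to free polymers.

4. I'll raise the protein concentration until the ratio levels off. That should take around 10 µM for my positive control, but every other pairing needs its own titration.

5. I'll dilute tenfold, stain, and photograph the background as carefully as the vesicle rims. Human discs are about 59 nm wide with a hub and ring, stacks have stripes about 8 nm apart, and coats extend about 28 nm from the membrane. These are cryo-EM dimensions, so I'll allow some latitude in stain.

I'll label an image as a pig GBP1 coat only if the fringe follows the vesicle and FRET backs it up.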